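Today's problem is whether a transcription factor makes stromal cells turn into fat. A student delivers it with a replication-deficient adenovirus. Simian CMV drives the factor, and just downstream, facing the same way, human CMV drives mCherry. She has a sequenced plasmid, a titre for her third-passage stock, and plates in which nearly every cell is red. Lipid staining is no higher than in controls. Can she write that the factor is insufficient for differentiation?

That conclusion requires that the cells received the factor, and red fluorescence cannot tell her so. Her promoters are relatives. Despite only about 61% identity, they can recombine as the virus multiplies, leaving one hybrid promoter and mCherry. Three passages can be enough to all but erase the factor from a stock that still titres well.

So she extracts DNA from the purified virus and measures factor and backbone copies by digital PCR. She divides the factor-to-backbone ratio in the virus by the same ratio in the plasmid. Multiplying her nominal dose by that fraction gives the highest intact dose she could have delivered. She also digests both DNAs, looking for new bands and a faded factor fragment in the viral lane.

If much is missing, her experiment has not answered the question. She must repeat it with CMV paired with an unrelated promoter, such as EF1α, and distinct polyadenylation signals. Experience here is limited and losses may depend on the gene, so she tests that stock too. Remember that borrowing CMV from another species does not make it unrelated.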